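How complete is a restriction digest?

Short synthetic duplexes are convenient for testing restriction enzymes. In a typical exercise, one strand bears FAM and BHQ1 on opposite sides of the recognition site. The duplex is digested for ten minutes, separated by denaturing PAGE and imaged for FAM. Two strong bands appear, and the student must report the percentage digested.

Run equal moles of uncut and completely cut duplex alongside the digest, and image before staining. After subtracting background, divide the cut standard's signal by the uncut standard's to get f. The percentage digested is 100 × P/(P + f × S), for product signal P and uncut signal S.

Taking f from FRET distances or solution readings can greatly underestimate digestion. BHQ1 can lose most of its effect in the gel, probably through chemical modification, leaving uncut strands over half as bright as cut ones. How widely this holds is uncertain, so measure your own probe.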